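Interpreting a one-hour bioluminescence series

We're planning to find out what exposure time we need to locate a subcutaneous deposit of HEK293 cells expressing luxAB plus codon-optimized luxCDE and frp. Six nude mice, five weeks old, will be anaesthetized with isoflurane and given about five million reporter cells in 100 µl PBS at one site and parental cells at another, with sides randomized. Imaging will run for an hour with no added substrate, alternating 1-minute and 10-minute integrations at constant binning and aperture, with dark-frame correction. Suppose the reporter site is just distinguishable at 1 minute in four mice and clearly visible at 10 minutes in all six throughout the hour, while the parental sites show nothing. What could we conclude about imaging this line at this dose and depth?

Your parental sites address the main alternative, which is that a long integration picks up background from skin or the injection itself. To mislead you, that background would have to follow the reporter site in all six mice despite randomized sides, which is implausible. The difference between exposures also makes sense: ten times the integration collects ten times the photons and improves signal-to-noise roughly threefold to tenfold, enough to make a marginal spot clear.

I also considered whether the light might fade, since the cells need oxygen and must regenerate their own aldehyde and reduced flavin in an unvascularized deposit, while anaesthesia can cool the skin. That would matter if the signal fell below detection during the session. With about five long exposures per mouse staying clear throughout, any such drift is too small to change your choice, and alternating the exposures keeps timing from favouring either one.

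You could conclude that about five million of these cells, freshly injected under the skin of nude mice, can be located without added substrate for at least an hour. Use 10 minutes at the same binning and aperture as your working exposure. One minute is near the detection limit and would miss some deposits, as it did in two of your six mice. An intermediate exposure may well suffice, but 10 minutes is the one you have shown to work. Fewer cells, later time points or deeper sites would need their own check, particularly because tissue strongly attenuates this roughly 490 nm light.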